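Overexpression in a fly's clock cells is supposed to show what a particular protein does to behaviour. Yet unrelated proteins can also shift activity between day and night, possibly through the burden of making them. Parental flies, lacking that burden, cannot reveal this.

Nanodisks are supposed merely to deliver signalling proteins to mouse blood progenitors. Yet empty disks can increase cell numbers, for unknown reasons, so a buffer control exaggerates the cargo's effect. Both comparisons confuse adding something with adding this particular thing.

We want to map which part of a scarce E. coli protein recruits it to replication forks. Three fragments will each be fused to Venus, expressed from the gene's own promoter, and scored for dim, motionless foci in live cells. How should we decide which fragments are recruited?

Each fragment is cargo, and Venus is its disk. Judged against untagged cells, all three might pass, and we would invent several recruitment domains.

Venus with nothing attached can give motionless foci at fork-like sites in nearly a third of cells, even when untagged cells give almost none. Experience differs among labs, so build that strain, with identical promoter and translation signals, and check it at comparable brightness. Call a fragment recruited only if it reproducibly exceeds both Venus alone and its own score in non-replicating cells. Before dismissing the others, use replisome subunits of known copy number to find how many bound molecules you could miss.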